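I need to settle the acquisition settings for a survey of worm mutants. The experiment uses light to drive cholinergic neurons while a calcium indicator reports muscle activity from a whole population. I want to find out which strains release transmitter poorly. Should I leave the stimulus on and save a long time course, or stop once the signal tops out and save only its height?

What matters here is that I am inferring release from pooled muscle calcium. With that readout, a severe loading or priming defect can give a perfectly normal peak and show up only as an earlier decline. Stopping at the top would throw away the evidence, so I need the long time course.

I will stimulate for 120 seconds and correct for baseline and the blue-light offset. For each pool I will keep the raw peak and also plot ΔF(t)/ΔF(peak).

Before trusting those curves, I need to see a known defect on my own equipment. That means *unc-17(e113)* against two wild-type pools, in three replicates, under standard and dimmer light. I expect its scaled trace to slip below wild type after about 20–25 seconds. If it stays inside their scatter, the decline cannot score it.

I also have to remember that the priming mutant *unc-18(e234)* does not decline early, so an ordinary curve clears nobody. I will save the full two minutes for every well and compare both height and shape.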